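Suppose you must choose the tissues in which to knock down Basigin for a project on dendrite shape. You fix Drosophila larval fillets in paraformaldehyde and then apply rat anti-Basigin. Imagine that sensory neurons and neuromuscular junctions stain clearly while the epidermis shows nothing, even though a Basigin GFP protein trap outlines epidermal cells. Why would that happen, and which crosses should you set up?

1. Why is the epidermis blank? Fixing before adding this antibody can leave Basigin undetectable there. Epitope masking by fixative and clustering during live incubation are both untested explanations for why order matters.

2. Do the bright neurons justify neuronal crosses alone? No. They demonstrate detection only in neurons.

3. What should you do next? Incubate live fillets in primary at 1:100 for 15 minutes at room temperature without detergent, rinse three times in PBS, and then fix. Set up both neuronal and epidermal crosses, using the latter also to test the live stain's unproven specificity.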